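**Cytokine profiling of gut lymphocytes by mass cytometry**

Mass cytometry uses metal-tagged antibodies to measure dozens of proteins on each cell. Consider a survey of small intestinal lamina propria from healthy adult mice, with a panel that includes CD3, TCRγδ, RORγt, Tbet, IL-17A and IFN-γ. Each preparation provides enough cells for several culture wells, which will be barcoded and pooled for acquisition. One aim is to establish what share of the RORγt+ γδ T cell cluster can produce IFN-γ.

A cytokine channel records only what the stimulus elicited, and these cells need priming before they show their IFN-γ capacity. With any detector, PMA/ionomycin alone leaves the cluster almost negative. IL-12 priming reveals fewer producers than IL-23, chiefly because fewer IL-17A/IFN-γ double producers appear. This may reflect retention of the IL-23 receptor by cells that have acquired Tbet.

Before barcoding, therefore, culture the cells with 40 ng/mL mouse IL-23 in complete medium for 3 hours at 37°C, leaving out transport inhibitors. Then add 50 ng/mL PMA, 750 ng/mL ionomycin and monensin (GolgiStop, 1 µL/mL). After a further 3.5 hours, wash in cold PBS and stain. Assign separate barcodes to a monensin-only control and to unprimed cells given PMA, ionomycin and monensin.

Express double producers plus IFN-γ single producers as a percentage of live RORγt+ γδ T cells, and subtract the monensin-only value. Report both subsets with the stimulus. Because the margin over IL-12 is only lightly documented, reserve another barcode for cells primed with 20 ng/mL IL-12 on the same schedule.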